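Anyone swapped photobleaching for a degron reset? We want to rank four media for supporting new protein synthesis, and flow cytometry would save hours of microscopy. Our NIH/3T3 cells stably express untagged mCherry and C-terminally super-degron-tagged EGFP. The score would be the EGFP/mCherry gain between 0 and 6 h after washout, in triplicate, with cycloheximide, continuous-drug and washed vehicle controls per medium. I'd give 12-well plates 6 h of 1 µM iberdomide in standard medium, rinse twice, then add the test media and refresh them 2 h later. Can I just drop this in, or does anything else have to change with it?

Six hours is long beside EGFP maturation, which takes tens of minutes, and short beside turnover of the existing mCherry pool, so the ratio is a reasonable readout. Your vehicle and cycloheximide wells cover medium effects on fluorescence and maturation of protein already made. The harder requirement is that degradation must outrun synthesis during treatment, then become negligible early in recovery.

The first half isn't assured in NIH/3T3. Mouse cereblon recruits zinc-finger degrons much less effectively than human cereblon with this drug class. A potent compound and an optimized tag may overcome that, but the depth of depletion is uncertain.

If they do, stopping becomes the concern. Leaving 50 µL behind per 1 mL exchange, two rinses and the new medium take 1 µM down to about 0.1 nM, so more quick rinses would gain little. That calculation misses drug held inside cells, however. Iberdomide binds cereblon tightly and can act at nanomolar levels in responsive cells, where retaining even 1% of your dose could keep destroying new EGFP for hours. The refresh at 2 h removes only what has already escaped. Bleaching ends instantly, whereas this lag could occupy your whole window, leaving you to rank noise or drug clearance. Continuous-drug wells show degradation fully on, and vehicle wells never start it, so neither establishes when it stops.

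I wouldn't drop it in without one pilot plate in standard medium. Treat with 10 nM, 100 nM and 1 µM, wash as planned, and follow EGFP at 0, 2, 4, 6 and 24 h, comparing early recovery with your photobleaching method as a fraction of starting signal. If a dose depletes well and recovers at about the post-bleach rate, use the lowest such dose and switch to flow. If nothing depletes, the line will probably need human or humanized cereblon first. If it depletes but recovery lags by hours at every effective dose, keep photobleaching for this ranking, because the six-hour gain would depend too heavily on how fast the drug leaves.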